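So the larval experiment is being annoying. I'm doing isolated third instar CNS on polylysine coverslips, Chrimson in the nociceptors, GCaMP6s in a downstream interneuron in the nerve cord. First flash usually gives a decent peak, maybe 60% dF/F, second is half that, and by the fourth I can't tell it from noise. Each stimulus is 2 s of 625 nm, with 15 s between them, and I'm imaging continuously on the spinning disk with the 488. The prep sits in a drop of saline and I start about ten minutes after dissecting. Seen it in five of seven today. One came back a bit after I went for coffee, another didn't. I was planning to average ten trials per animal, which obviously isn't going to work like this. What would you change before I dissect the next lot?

I'd cut the 488 exposure first. Chrimson is activated by blue light too, so continuous imaging is probably driving the nociceptors and depressing their synapses between flashes. Use the lowest workable power with short exposures and binning, at 2 to 5 frames per second. Image for about 5 s before and 10 s after each stimulus, and shutter the laser otherwise.

Your stimuli are also long and closely spaced, and the recovery over coffee fits depression. Try 200 to 500 ms flashes, just strong enough for a clear peak, two to three minutes apart.

The prep that didn't recover may have been running down, since a small drop evaporates and runs short of oxygen. Use a millilitre or two of fresh saline, ideally perfused, and dissect and focus in dim light.

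To separate these, give the first prep two flashes three minutes apart in darkness, rest it, then repeat with the 488 on throughout. A drop only with the laser on implicates the imaging light. If responses fade despite dark rests, suspect prep health, especially if baseline fluorescence climbs. Check for focus drift too.

Plan on three to five trials per animal, averaging only if they're stable. Otherwise, use the first response and add animals, which also keeps today's first trials useful.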